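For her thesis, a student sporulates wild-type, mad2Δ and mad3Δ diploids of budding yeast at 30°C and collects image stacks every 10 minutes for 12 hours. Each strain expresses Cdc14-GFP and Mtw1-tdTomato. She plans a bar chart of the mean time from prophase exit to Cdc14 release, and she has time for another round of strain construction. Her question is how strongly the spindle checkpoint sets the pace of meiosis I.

**1. What would a quickly drawn chart get wrong?**

It would probably place anaphase I too early in mad2Δ. In that mutant, and in mad1Δ, Cdc14 often leaves the nucleolus before kinetochores divide into two groups. Wild type and mad3Δ release it afterward, so the bars would end at different stages. Each bar would also merge two periods that MAD2 deletion shifts in opposite directions: the approach to metaphase grows longer, while metaphase itself grows shorter.

**2. How should she make the measurement?**

She should build all three genotypes with Rec8-GFP replacing Cdc14-GFP, because bulk cohesin removal still marks anaphase I in mad2Δ. Using preliminary movies of each, she should match the fall in Rec8 to poleward separation and adopt one threshold rule.

For every cell, she then records prophase exit when dispersed kinetochores reunite (t0), metaphase entry when they split (t1), and anaphase onset at the earliest frame of sudden, continuing Rec8 loss (t2). Waiting for complete disappearance would overshoot, since Rec8 around centromeres lasts into meiosis II. Her figure should display t1 − t0, t2 − t1 and t2 − t0.

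Should one strain prove impossible to tag, the start of sustained spindle elongation can substitute, once validated against Rec8 in a companion strain.

**3. What must she check before drawing conclusions?**

From her original movies, she should graph each cell's release time minus its splitting time. Negative differences expose reversals that means can conceal, and those cells must stay in, or she will selectively lose affected mutants. Whether reversal reflects early release, late splitting or both remains unsettled. To estimate how far release lies from Rec8 loss, she can align her two strain sets on splitting.

She should then compare the mutants. A shorter metaphase in both supports a checkpoint role, bearing in mind that mad3Δ has a separate defect in how chromosomes associate with the spindle. A change confined to mad2Δ should not be blamed on checkpoint loss.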